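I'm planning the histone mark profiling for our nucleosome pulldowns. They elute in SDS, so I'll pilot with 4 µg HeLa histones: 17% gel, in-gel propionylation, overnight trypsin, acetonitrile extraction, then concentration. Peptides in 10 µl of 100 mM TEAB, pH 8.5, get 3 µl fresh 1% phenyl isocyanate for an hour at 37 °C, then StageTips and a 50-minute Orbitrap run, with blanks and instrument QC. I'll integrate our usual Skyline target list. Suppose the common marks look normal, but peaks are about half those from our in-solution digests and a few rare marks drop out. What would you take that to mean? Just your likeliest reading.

A Skyline list reports only the chemical forms you have told it to find, so halved peaks could mean either that less peptide arrived or that some arrived with a different mass. The question is whether the gel route gives much reason to expect the second.

A gel band brings Tris and glycine with it, and both have amines that could consume phenyl isocyanate. However, they should largely disappear during the washes and propionylation, and ammonium bicarbonate, if you use it, mostly leaves on thorough drying. You are adding roughly 280 nmol of reagent to a few nanomoles of peptide amino termini, in a tertiary amine buffer that does not compete. Incomplete capping is possible, but it needs substantial carryover.

Poor propionylation inside the gel would let trypsin cut at unprotected lysines. That would penalise peptides according to how many free lysines they carry, distorting the proportions of common marks, which you say look normal. Residual SDS could suppress ionisation, but fixing and washing remove it well, and your QC covers a general fall in instrument sensitivity. HeLa histones can also vary in rare marks with culture and preparation, although that would hardly halve everything else.

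That leaves physical recovery. Some peptide stays in a dense 17% gel, and more is lost on plastic during extraction and concentration. Recovering half of what an in-solution digest gives is unremarkable. Modified and unmodified versions of a sequence are lost roughly together, preserving their ratios, while forms already close to the detection limit slip below it.

My likeliest reading, held with moderate confidence, is ordinary in-gel loss, with the missing marks undetected rather than absent. Because uncapped peptides would mimic this pattern and be invisible to your list, extract the free amino-terminal forms of two or three abundant peptides from the same raw files. If those are minor, carry on to the pulldowns.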